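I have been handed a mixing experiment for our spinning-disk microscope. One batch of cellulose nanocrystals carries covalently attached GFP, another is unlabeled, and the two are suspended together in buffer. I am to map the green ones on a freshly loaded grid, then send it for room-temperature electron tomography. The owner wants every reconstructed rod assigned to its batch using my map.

My map will be made wet, but the tomograms will be made dry. Position is my only link to batch identity, and drying can shuffle labeled and unlabeled rods into shared clumps. I need gelatin to pin them apart while keeping the GFP bright and the rods visible. I'll bring the mixture to 1% gelatin, heat it to 45 °C for 15 minutes, cool it, load and blot the grid, and map at once. I can't assume this carries over to tomography, so I'll check contrast and spot arrangements on a pilot grid.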